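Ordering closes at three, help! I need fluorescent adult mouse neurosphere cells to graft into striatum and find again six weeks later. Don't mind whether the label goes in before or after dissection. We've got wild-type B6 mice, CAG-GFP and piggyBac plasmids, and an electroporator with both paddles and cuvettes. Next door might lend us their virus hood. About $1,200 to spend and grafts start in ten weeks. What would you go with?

Grow spheres from your B6 mice, then electroporate them in cuvettes with piggyBac. It integrates, whereas plain CAG-GFP dilutes out with division, and paddles would label too few sphere-forming cells.

Before three, check that you have both a transposase plasmid and a donor with a fluorescent gene between the piggyBac repeats, ideally under CAG. Order whichever is missing, plus anything you lack of electroporation buffer, an endotoxin-free prep kit, papain, Accutase, B27, EGF, FGF2 and anti-GFP antibody. Prioritize plasmids and culture reagents if money is tight.

Dissect four or five mice this week and expand for three weeks. Electroporate about two million dissociated cells in 100 µL with 5 to 10 µg DNA at 3:1 donor to transposase, trying three voltages around your machine's neural stem cell setting. Wait two weeks, then sort or pick green spheres and expand, which leaves about two weeks spare. A control without transposase shows when transient signal has faded. Graft around 100,000 cells in 1 to 2 µL, and stain for GFP, since expression can drop with differentiation.

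If you have no stable cells by week six, use ready-made GFP lentivirus next door, with biosafety approval. And if anyone nearby can spare a ubiquitous GFP mouse on B6, culture that and skip transfection.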